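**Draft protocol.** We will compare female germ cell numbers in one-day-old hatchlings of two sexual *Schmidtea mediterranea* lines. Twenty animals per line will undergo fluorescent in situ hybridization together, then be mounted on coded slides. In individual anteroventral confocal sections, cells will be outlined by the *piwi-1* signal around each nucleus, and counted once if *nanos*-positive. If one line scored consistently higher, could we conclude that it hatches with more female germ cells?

**Comments.** Observer bias comes to mind first, but the slides are coded.

Calling cells by a familiar marker can also mislead when a second lineage shares it. For that to happen, the marker must be enough to get a cell counted. Used alone here, *nanos* overstates female numbers about 2.5-fold, since around 60% of positive cells lack *piwi-1* and are probably somatic.

Your outlines come from *piwi-1*, so those cells never become candidates. Requiring *nanos* then excludes the stem cells that also carry *piwi-1*. A clear difference would support your conclusion.

1. Stain and score as drafted.
2. Total the counted cells for each animal.
3. Report the difference between lines with its confidence interval.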